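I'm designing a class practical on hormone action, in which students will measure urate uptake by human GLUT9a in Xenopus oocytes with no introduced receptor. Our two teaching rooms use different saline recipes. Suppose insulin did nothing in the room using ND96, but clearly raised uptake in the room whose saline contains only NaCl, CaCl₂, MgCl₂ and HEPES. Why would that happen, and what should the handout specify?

You should expect exactly that split. Insulin approximately triples GLUT9a uptake in potassium-free saline and has no detectable effect in ND96, which contains 2 mM K⁺. The reason remains unproven: removing potassium might strengthen receptor signaling, or reduce basal transport and leave more headroom.

Have both rooms treat and assay in ND96 made with NaCl in place of KCl, at pH 7.4 and about 25°C, using 1 μM insulin alongside untreated and water-injected controls. Since baselines depend on the saline, ask students to record the recipe and both the absolute and fold increases.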